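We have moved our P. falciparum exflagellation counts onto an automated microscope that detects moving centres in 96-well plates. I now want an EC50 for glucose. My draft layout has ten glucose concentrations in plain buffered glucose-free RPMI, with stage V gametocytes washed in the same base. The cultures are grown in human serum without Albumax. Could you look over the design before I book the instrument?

Change the base medium so that every well and wash contains 0.1% human serum. In plain RPMI, even glucose-rich wells exflagellate unpredictably, so your upper plateau would wander between plates. The customary 10% serum would flatten the curve, because its roughly 500 µM glucose already saturates the response. A 0.1% supplement brings about 5 µM, well under the expected EC50 of around 100 µM.

1. Calibrate first, since this figure rests on a single strain. Using three independent cultures, titrate serum from 10% through 0.1% to zero, with and without glucose. Pick a level giving consistently full counts with glucose and none without.
2. At that fixed level, prepare glucose dilutions spanning 0 to 0.1 g/L.
3. Give the cells three quick, equally timed washes at 37°C in their matching media. Load promptly, as ATP drops substantially within about 20 minutes of withdrawal.
4. Trigger with 100 µM xanthurenic acid at room temperature, staggering additions so each well is imaged at 20 minutes.
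5. Normalise to same-culture wells containing glucose and 10% serum, and fit a four-parameter curve.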